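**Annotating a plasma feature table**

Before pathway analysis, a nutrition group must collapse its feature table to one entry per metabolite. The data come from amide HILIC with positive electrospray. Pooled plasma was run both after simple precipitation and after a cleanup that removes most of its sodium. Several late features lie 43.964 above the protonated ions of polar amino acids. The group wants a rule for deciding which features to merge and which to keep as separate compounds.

Most analysts would first label features that shrink after cleanup as sodium adducts and keep the rest. That rule can count an amino acid twice, because its [M+2Na−H]⁺ peak may grow even when over 90% of the sodium is gone.

Adduct area roughly follows recovery × ionization efficiency × adduct fraction. Sodium suppresses ionization, and the probable reason for growth is that relieving suppression outweighs the reduced sodium supply.

Begin instead by tracing the sodium formate cluster at m/z 226.95. Expect larger adducts for polar amino acids eluting after it, and smaller ones for the earliest, least polar, such as phenylalanine. Merge features on accurate mass difference, co-elution and matching peak shape, confirming with standards. Never reject an adduct assignment because the peak grew.

This pattern rests on little evidence, so check it by infusing labelled amino acids after the column during injections of both extracts and solvent. Plot 100 × (extract signal / blank signal) − 100 for each ion. A higher adduct trace after cleanup shows that a true adduct can grow at that retention time.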